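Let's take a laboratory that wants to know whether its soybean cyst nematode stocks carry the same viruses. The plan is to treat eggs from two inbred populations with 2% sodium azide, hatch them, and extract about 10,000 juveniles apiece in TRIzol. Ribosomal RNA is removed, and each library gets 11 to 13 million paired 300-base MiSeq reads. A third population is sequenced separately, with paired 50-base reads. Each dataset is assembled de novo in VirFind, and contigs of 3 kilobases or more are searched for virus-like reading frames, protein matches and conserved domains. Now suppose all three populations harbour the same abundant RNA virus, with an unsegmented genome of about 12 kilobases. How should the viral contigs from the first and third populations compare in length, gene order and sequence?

I start with what a contig reflects: overlapping reads from whatever RNA entered the library. Could 50-base reads fragment this genome enough to hide it below the 3-kilobase cutoff? Roughly 12,000 read pairs would give hundredfold coverage, a tiny share of an ordinary run. An abundant virus should exceed that, and compact RNA genomes have few repeats long enough to break an assembly. Mixed variants or a coverage dip could split it, but I have no particular reason to expect that.

Could something else give the same signal? Surface contaminants should be sparse after egg treatment and hatching, while transcribed viral remnants in the nematode genome would usually be partial, disrupted or joined to host sequence. Without the virus, I would expect such scraps or nothing, rather than 12 kilobases of deeply covered, intact viral genes.

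So I expect both populations to yield a nearly complete contig of about 12 kilobases, with the same genes in the same order. The sequences should be highly similar, with scattered, mostly synonymous substitutions from separate propagation. Lengths may differ slightly at the poorly covered ends, and one contig may need reverse complementing before alignment.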